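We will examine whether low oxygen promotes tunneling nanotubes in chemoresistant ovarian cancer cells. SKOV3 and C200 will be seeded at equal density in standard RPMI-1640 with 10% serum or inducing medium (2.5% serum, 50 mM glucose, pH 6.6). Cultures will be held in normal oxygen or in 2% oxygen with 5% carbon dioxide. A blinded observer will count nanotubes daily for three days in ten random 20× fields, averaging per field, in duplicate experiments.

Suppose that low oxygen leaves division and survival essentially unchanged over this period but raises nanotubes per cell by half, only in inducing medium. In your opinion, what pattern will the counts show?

Let's write down what the observer records: nanotubes per field equals cells per field multiplied by nanotubes per cell. We want to learn about the second term, so we need to know whether the first one moves.

The obvious worry is that oxygen changes cell number, making a more crowded field look like increased nanotube formation. To produce the whole effect by simple proportion, low oxygen would need to give about 50% more cells, and to hide it, about a third fewer. But we seed equally, and we are supposing that division and survival are essentially unchanged. Within each medium, the two oxygen conditions should therefore have about the same cell number on any given day, so this worry falls away.

Comparing the media is a different matter. With 2.5% serum and acidic pH, cells will probably grow more slowly than in standard medium. They could then have more nanotubes each without having more per field. Crowding in standard medium could also obscure tubes by day three, as the gaps between cells close. These effects could be large enough to change which medium gives the higher raw count, but they apply equally to both oxygen conditions within a medium, leaving that comparison intact.

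So we should see roughly 1.5 times as many nanotubes per field in low oxygen as in normal oxygen in inducing medium, for both SKOV3 and C200, once the effect has developed. If the control averages ten per field, for example, low oxygen should average about fifteen. In standard medium, the two oxygen curves should overlap apart from sampling noise. Absolute counts may climb over the three days as cells multiply and connect, and they may differ between lines, but the signature is a gap of about 50% that appears only in inducing medium.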